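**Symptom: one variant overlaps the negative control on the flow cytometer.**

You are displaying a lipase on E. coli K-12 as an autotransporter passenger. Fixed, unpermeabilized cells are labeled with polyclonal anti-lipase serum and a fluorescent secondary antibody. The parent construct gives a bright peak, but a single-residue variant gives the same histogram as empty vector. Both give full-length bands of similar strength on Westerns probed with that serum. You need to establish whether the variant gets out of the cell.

Log the variant as "not detected by this antibody", and test its exposure in ways that do not require the serum to recognize the folded lipase. A Western presents denatured protein, whereas cytometry depends on the possibly few epitopes accessible after folding and fixation. One substitution can apparently hide them all, even from a polyclonal serum, while the passenger stays exported and active.

1. Treat intact, unfixed cells with proteinase K, starting at 20 µg/mL and 10^9 cells/mL at 37°C. Pick a time that removes the parent passenger but spares a protease-sensitive periplasmic protein.
2. Stop digestion and blot beside untreated cells. Your serum works here because the samples are denatured. Loss of the band indicates exposure.
3. Put a triple FLAG tag in both constructs, away from the substitution, for example near the passenger's C terminus. Confirm unchanged expression.
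4. Co-stain intact cells for tag and lipase, including untagged and export-defective controls. Cells positive only for the tag carry surface protein that the serum misses.
5. If the parent passenger is normally shed, blot filtered, precipitated supernatant. Correctly cleaved protein without lysis supports export. For an anchored passenger, an empty supernatant tells you nothing.

Call the variant exported if any of these tests shows exposure, preferably two. Call it defective only if it is expressed, resists digestion, and shows neither surface tag nor release. Also confirm that it is digested after permeabilization, because an altered fold can itself resist protease. Leave conflicting results unresolved.

The evidence for this artifact is narrow, its frequency is unknown, and the conformational explanation is inferred. To check that explanation, run limited proteolysis time courses on parent and variant and blot for the tag. Different fragments support a changed fold. Keep all comparisons within one strain, since genetic background can affect staining.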